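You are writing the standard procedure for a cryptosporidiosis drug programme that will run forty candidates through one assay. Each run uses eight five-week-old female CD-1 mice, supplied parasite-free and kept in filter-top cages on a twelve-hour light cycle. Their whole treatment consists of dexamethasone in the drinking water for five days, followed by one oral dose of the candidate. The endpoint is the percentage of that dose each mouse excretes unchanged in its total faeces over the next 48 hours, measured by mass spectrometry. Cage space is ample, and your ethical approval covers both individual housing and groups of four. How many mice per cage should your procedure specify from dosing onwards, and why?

The endpoint is a mass balance for each animal: unchanged drug in its faeces divided by its dose. With four mice per cage, pellets cannot be assigned to individuals, and eight measurements collapse into two cage averages. Pooling would preserve a mean, but would not supply the stated per-mouse result.

Coprophagy also matters, because the faecal pool can be large. A gut-restricted candidate may put most of its dose into pellets within twelve hours. If 80 percent is excreted and a tenth of that is eaten, 8 percent of the dose takes another pass, with time for further absorption or metabolism before 48 hours. In groups, this also transfers drug between mice. Single housing removes the transfer, although mice still eat their own pellets. A raised grid reduces that recycling without preventing consumption directly from the anus.

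Against this stand isolation stress and loss of huddling, which could alter feeding and transit. However, transit takes hours and collection lasts two days, so modest changes should have little effect on cumulative recovery, and all forty candidates face the same conditions. Dexamethasone raises susceptibility to infection, but these mice are parasite-free, under filter tops and never inoculated. Oocyst transmission therefore has no bearing on the choice.

Collection losses are more consequential. A mouse produces roughly a gram or two of faeces daily, and much of the drug may lie in a few hours' output. Losing a handful of those pellets in bedding would bias recovery downwards, while soaking in urine could add renally excreted drug. A grid over an absorbent liner limits both errors.

Specify one mouse per cage from dosing until 48 hours, because each animal's total faeces must be attributable to its own dose, without drug exchanged by eating cage-mates' pellets. Use a raised grid over an absorbent liner for complete collection. This choice follows with high confidence from the endpoint.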